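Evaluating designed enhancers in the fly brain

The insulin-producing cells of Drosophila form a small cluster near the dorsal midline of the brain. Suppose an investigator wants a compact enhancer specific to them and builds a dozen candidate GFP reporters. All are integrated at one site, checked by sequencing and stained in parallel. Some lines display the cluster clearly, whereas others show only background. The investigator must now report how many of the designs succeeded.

Counting every blank line as a failed design assumes that it still has insulin-producing cells. If the cluster has disappeared or adopted another identity, even a functional enhancer may yield no signal. Matched integration, verified DNA and positive neighbours leave this possibility open.

The remedy is to visualize the cells independently. Stain about ten age-matched brains from each blank line for both GFP and the endogenous peptide Dilp2. Image the entire cluster, using a positive line to define its normal size and brightness.

GFP within Dilp2-positive cells demonstrates activity. A normal cluster without GFP indicates no detectable activity at that stage. When both signals are absent, the test is inconclusive. After confirming that the stain worked, pursue such lines with a second marker and an independent transformant. Marker loss by itself establishes neither cell death nor its cause.

How often reporter lines are affected is poorly known, so each negative needs its own check. Report the three outcomes separately with brain counts, and divide active lines by all twelve, since omitting unresolved ones inflates success.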